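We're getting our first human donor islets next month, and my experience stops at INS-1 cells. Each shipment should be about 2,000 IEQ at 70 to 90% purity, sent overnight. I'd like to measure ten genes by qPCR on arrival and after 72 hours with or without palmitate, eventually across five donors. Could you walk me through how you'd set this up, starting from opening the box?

I'd take a baseline on arrival, rest the remaining islets overnight, then treat for 72 hours. Your 2,000 IEQ should cover triplicates of about 150 to 200 IEQ for baseline, vehicle and palmitate. Drop to duplicates if recovery is poor.

Open the box under BSL-2 practice, note the temperature and transit time, and save the donor sheet. Spin at about 180 g for two minutes and resuspend in PIM(S), or CMRL 1066 with 10% FBS, glutamine and antibiotics, at about 5.5 mM glucose. Handpick under a stereomicroscope to even out purity, using a disposable dithizone-stained aliquot to learn what islets look like. Wet your tips with medium first, because islets stick.

Wash baseline samples in PBS, vortex in 350 µl RLT Plus with reducing agent, and freeze at minus 80°C. Culture the rest at 37°C and 5% CO2, then distribute similar size mixtures into ultra-low attachment 24-well plates with 1 ml per well.

Use 0.5 mM palmitate with 1% fatty acid-free BSA. Dissolve sodium palmitate at 100 mM in 50% ethanol at 65°C, then complex it with the BSA in medium at 37°C for an hour, remaking it if cloudy. I'd omit serum during treatment, since it adds albumin and lipids. Match BSA and ethanol in the controls, refresh daily, and harvest as before.

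Extract each donor's samples together with RNeasy Plus Micro, expecting a few hundred nanograms to a microgram or so each. Check integrity on a TapeStation, since Qubit IQ can miss degradation, and aim for similar RINe values of 7 or more across groups. Handpicked islets may well be fine, but RNase from leftover acinar tissue could damage the arrival samples and mimic an expression change. If they fail, exclude them and take future baselines after the overnight rest.

Reverse transcribe 100 ng, which covers your panel after fivefold dilution at 2 µl per well. Test PPIA, TBP and RPLP0 as references, and include CPT1A or PLIN2 to confirm the response.

Compare palmitate with its 72-hour vehicle, since culture alone changes expression, and analyze paired delta Ct values with five donors as your n. Rehearse the palmitate preparation and small extractions on INS-1 cells now, but order human primers for the islets.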